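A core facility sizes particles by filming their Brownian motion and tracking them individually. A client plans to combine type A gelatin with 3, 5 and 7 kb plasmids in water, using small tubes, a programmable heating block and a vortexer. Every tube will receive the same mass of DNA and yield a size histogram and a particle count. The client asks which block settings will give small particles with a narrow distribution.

Each track gives a diffusion coefficient D, and hence a diameter d = kT/(3πηD), where k is Boltzmann's constant, T absolute temperature and η viscosity. Loose or clumped complexes diffuse slowly, so the histogram reflects how gelatin and DNA packed.

Packing begins when their opposite charges meet. The gelatin's state at that moment therefore matters. Above roughly 40 °C it loses its helices, which compact packing may require. That explanation is unproven, but leaving the block at the dissolving temperature does give a much broader distribution and over double the diameter. Three separate settings follow.

1. Dissolve gelatin at 55 °C in purified water near pH 6.
2. Assemble with both solutions equilibrated at 37 °C. Pipette 100 µg/mL DNA into an equal volume of gelatin and vortex at maximum for one minute. Try 2–10 mg/mL gelatin, choosing a concentration with zeta potential slightly off zero, since neutral particles aggregate.
3. For particles facing medium or coating, then run four cycles of 55 °C for 30 minutes and 0 °C for 5. This probably gels complexes already formed, making crosslinkers unnecessary.

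The evidence covers only one gelatin, so compare histograms across mixing temperatures for yours.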